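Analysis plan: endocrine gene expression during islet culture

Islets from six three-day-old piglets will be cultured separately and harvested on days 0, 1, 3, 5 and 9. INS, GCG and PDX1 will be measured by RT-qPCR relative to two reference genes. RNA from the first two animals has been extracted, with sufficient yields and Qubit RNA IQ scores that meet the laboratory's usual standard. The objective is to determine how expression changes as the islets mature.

Sample eligibility and the baseline day will be decided by electrophoretic RNA integrity number (RIN). IQ will not qualify a sample, because it can rate fragmented, poorly amplifying RNA as acceptable. Damage concentrated at the start of culture could create the very increase we intend to measure.

1. Acinar contamination, the probable source of RNase, will be recorded at every harvest. Day 0 and day 1 extracts will be classed as degraded pending testing, since a RIN of roughly 2 to 3 is expected. Individual extracts may still pass.

2. All extracts will be run on a Bioanalyzer before reverse transcription. If it is unavailable, a denaturing gel must show sharp 28S and 18S bands without a smear.

3. Following convention, RIN of 7 or higher will be accepted, 5 to 7 flagged, and below 5 rejected. Days being compared must also have similar integrity.

4. IQ, RIN and reference-gene Ct will be paired across extracts ranging from intact to severely damaged. Evidence of IQ's weakness is limited, so this will establish its usefulness locally. IQ may stand alone in future only if it identifies the failures.

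5. Raw reference-gene Ct at equal RNA input will be plotted against RIN, and the cutoff raised if accepted samples still show a delay at lower RIN. A delay of d cycles represents (1 + E)^d times less amplifiable template, with E the fractional primer efficiency. Normalization will not be assumed to remove this loss, which differs among transcripts.

6. Failed samples will be recollected or omitted. If both early harvests fail, day 3 will become the baseline, provided it passes. Any indispensable earlier measurements will use short amplicons and be labeled exploratory.

The report will give RIN and exclusions for each day. Extracts with only an IQ score will be described as having unconfirmed integrity.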